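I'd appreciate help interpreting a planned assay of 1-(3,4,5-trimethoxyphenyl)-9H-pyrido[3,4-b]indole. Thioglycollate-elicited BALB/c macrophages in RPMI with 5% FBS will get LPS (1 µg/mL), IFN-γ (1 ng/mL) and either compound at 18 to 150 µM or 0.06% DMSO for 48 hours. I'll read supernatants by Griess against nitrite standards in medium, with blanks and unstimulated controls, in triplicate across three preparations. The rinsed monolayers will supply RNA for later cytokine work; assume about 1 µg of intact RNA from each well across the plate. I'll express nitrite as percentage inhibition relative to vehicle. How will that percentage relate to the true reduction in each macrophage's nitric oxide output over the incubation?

I first wonder about cell loss, since 48 hours with up to 150 µM of a lipophilic β-carboline could be toxic. To mimic 50% inhibition, though, it would have to remove roughly half the producing cells. Dead macrophages detach or lose their RNA, so rinsed wells would yield less RNA, or degraded RNA. About 1 µg of intact RNA in every well argues for comparable surviving populations, especially as these cells barely divide and cannot replace early losses. RNA yield is a coarse measure, so I could miss a difference of roughly 10 to 20%, but hardly substantial killing.

Next I consider the chemistry. Griess detects nitrite and misses nitrate, but their proportions should be similar in the same medium and largely cancel in the ratio. This compound should absorb little near 540 nm, and the large excess of sulfanilamide should outcompete it for nitrite on acidification.

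I therefore expect the percentage to approximate the true average reduction in nitric oxide output per macrophage over the 48 hours, once background is subtracted. A 60% fall in nitrite would mean about 60% less output per cell, although individual cells will vary around that average.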